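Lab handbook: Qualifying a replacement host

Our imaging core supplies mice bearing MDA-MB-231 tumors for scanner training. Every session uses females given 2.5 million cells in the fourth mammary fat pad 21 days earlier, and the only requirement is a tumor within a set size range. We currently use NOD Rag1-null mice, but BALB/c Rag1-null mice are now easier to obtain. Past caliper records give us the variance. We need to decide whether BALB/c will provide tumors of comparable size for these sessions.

A comparison at one site misleads when its result is extended to other sites, since strains that match in the fat pad can differ in the flank. Here, every session uses one site, dose and day. An ordinary comparison under those conditions answers the whole question, and flank groups would not change the decision.

1. Set an acceptable range for the BALB/c-to-NOD volume ratio in advance, and size the groups from past variance, so that the test can be decisive.
2. Implant age-matched females of both strains in the fourth fat pad from one cell preparation, so that only the host differs.
3. Measure on day 21 and calculate length × width²/2, because that is when the tumors are needed.
4. Compare log volumes and convert the difference to a ratio with its confidence interval. Accept BALB/c if the interval lies within your range, since a nonsignificant difference alone does not show equivalence.
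5. Record the approval for this site, dose and day, so that later users know what it covers.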